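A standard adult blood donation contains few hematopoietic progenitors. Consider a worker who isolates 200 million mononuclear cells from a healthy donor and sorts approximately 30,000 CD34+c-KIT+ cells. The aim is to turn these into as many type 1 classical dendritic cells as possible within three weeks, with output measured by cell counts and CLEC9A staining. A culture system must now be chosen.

Cord blood methods can disappoint here, because non-mobilized progenitors may neither expand in cytokines alone nor thrive on OP9-only feeders. Instead, place 1,000 newly sorted cells per well directly on 2,250 human bone marrow mesenchymal stromal cells and 750 OP9-hDLL1 cells, both irradiated and plated the previous day. Culture for 14 to 21 days in FLT3L-based cytokine medium. Expansion is typically near 100-fold, about ten times that on OP9/OP9-hDLL1, and a greater fraction is cDC1-like. Because findings differ among laboratories, verify the advantage in parallel wells before scaling up.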